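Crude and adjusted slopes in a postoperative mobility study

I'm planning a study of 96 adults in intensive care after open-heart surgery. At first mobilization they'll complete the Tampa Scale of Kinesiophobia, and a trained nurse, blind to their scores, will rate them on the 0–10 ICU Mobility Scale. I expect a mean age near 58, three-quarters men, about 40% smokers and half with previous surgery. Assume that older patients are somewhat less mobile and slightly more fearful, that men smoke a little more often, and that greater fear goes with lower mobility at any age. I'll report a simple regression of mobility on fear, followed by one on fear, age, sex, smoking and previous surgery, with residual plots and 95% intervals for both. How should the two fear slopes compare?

The crude slope includes the association of fear with mobility at a given age, plus a little of the age effect. Because older patients are both slightly more fearful and less mobile, that extra contribution is negative, and adjusting for age removes it.

Could the predictors overlap too much for the model to separate them? That would require fear to be largely predictable from the other four, and you describe only weak relationships. Even a multiple correlation of 0.3 gives a variance inflation factor of about 1.1, raising the standard error by roughly 5%. The link between sex and smoking has little bearing on the fear coefficient, and 96 patients are adequate for five predictors. Explaining some of the variation in mobility may even narrow the interval.

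You should expect both slopes to be negative, with the adjusted one modestly closer to zero and the two 95% intervals similar in width. Greater fear should still go with lower mobility after adjustment.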